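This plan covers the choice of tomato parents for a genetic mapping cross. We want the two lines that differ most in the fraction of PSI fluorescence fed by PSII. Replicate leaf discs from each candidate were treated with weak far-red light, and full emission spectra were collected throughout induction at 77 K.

These spectra arise from a PSI band sitting on a longer, smooth PSII tail, so uncorrected rankings could reflect PSII brightness. For each line, we will first plot R = Fv/Fm over 730–780 nm and select its minimum, expected near 750 nm, beyond which contamination grows again. Using the measured Fm spectrum, we will fit R = γ·R690 + (1 − γ)·RI, where the PSII share is γ = (a + bλ)/Fm, for a, b and the pure PSI ratio RI. Parents will be ranked by (R/R690 − γ)/(1 − γ) at that minimum.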